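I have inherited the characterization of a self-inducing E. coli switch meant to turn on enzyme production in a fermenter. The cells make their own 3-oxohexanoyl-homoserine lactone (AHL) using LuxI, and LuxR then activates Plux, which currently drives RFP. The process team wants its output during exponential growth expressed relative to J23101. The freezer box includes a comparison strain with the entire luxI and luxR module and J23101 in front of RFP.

What will that comparison strain experience? It makes AHL and contains LuxR, and together those can repress J23101. As signal accumulates, my denominator could shrink and flatter the switch. Losing half the reference would double my answer, even with healthy growth.

I cannot withhold AHL from cells that make it, so I need a reference without luxR. I will keep the backbone, RFP, ribosome binding site and promoter–reporter junction identical.

Removing LuxR may also free expression resources. I will measure that burden separately, using J23101 reporters with and without the cassette in cells lacking luxI.

For each culture, I will subtract backgrounds and average S = (dF/dt)/OD over exponential growth, where F is fluorescence. Relative Promoter Units are then S(switch)/S(LuxR-free reference), with one denominator throughout. My report will state its LuxR and AHL status.

The frozen strain is useful only as a diagnostic. The repression is thinly documented, so I should check it here by giving my luxI-free pair AHL or solvent. A drop requiring both LuxR and AHL, while a matching PlacIQ reporter holds steady, would indicate specific repression.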